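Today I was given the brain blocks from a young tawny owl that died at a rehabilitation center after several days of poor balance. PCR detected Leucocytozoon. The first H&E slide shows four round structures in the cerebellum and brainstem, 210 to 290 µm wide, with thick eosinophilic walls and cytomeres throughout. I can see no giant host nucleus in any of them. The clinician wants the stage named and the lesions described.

My first thought is megalomeronts, but a vessel filled with ordinary meronts could have the same size, wall and cytomeres. If I guess wrong, I could miss vascular obstruction in this brain. My main job is therefore to identify the wall. A collagen stain would color either kind, and a probe will only identify the parasite.

First, I will cut adjacent 2 µm sections for H&E, in situ hybridization and alpha-smooth muscle actin. I need extra levels too, since one plane can miss the enlarged host nucleus, or central body. If Haemoproteus is also present, I will use separate genus-specific probes, because its megalomeronts lack that body.

Second, I will retrieve in pH 6 citrate at 97 °C for 20 minutes and apply clone 1A4 at 1:500 for 30 minutes, adjusting the dilution against normal vessels on the slide. I am looking for labeled smooth muscle or pericytes in or just outside the wall.

Third, I will check for a lining of flat to cuboidal cells, which may look epithelial and hold tiny probe-positive parasites in vacuoles. A negative endothelial marker would mean nothing unless normal vessels stained.

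Fourth, I will search for enclosed erythrocytes, branch-like protrusions and links to infected capillaries. Rupture can let blood into a megalomeront, and capsule myofibroblasts can express actin, so I need intact walls and several concordant findings.

Fifth, I will examine the contents. Poorly outlined, grape-like meronts with their own cytomeres favor a cluster, typically with pale ones peripherally and dark ones centrally.

Where actin and anatomy agree, I will write "intravascular meront cluster," give the diameter as that of a cluster, and note occlusion, gliosis and inflammation. One enlarged cell with a central body earns "megalomeront." Anything else is a "large exo-erythrocytic structure, stage undetermined."

These criteria come from very few birds, and the lining is only presumed to be endothelium. I will trace each structure across sections before signing.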